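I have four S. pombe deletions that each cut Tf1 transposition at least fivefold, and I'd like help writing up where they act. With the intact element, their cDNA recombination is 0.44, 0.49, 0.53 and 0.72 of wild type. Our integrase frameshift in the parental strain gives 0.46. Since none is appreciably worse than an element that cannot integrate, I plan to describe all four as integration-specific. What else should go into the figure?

The figure needs a different baseline, and three of your calls will probably change. Integrase protein raises recombination even when it cannot catalyze integration. Your deletions carry intact integrase, whereas the frameshift removes it and sets the bar about a third too low.

1. Build several active-site substitutions, and confirm that they abolish integration while preserving integrase levels.
2. Assay them beside wild type, the frameshift and the deletions with one reporter, counting recombinants per viable cell in liquid culture.
3. Call their mean relative to wild type B. Expect about two-thirds, but measure it, because that estimate rests on few alleles. Put your cutoff slightly lower, according to the scatter.
4. Divide each deletion's value by B. Provisionally, yours reach 0.66, 0.73, 0.79 and 1.07 of the expected signal. For the first three, suspect expression, reverse transcription, nuclear import or recombination itself, possibly alongside an integration defect.
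5. Quantify Gag and integrase in all four, set aside any reduced twofold or more, and check mature cDNA by DNA blot.

If the fourth passes, describe it as a late-step candidate.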